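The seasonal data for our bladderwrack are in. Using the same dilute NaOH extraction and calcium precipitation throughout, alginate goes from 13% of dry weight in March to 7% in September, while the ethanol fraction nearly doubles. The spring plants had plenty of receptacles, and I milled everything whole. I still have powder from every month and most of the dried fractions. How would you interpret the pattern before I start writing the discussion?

I'd first check that what fell was alginate. Very dilute NaOH can leave most alginate in the wall while releasing fucoidan and other material that calcium also precipitates. Your pellets could be mostly non-alginate, depending on alkali strength, and the trend could reflect fucoidan shifting between fractions.

If the decline is real, some is probably due to dilution. Brown algae build up laminarin and mannitol over summer, lowering alginate's share of dry weight without any being lost. Laminarin, and possibly fucoidan, would also enlarge the ethanol fraction, though dilution alone is unlikely to halve the alginate.

Tissue mix is the next consideration. Receptacles differ from vegetative fronds and are shed after reproduction, so whole-plant milling confounds season with reproductive state. State that limitation, since only separately dissected plants can resolve it.

Extractability may also have changed. Your yields are lowish for bladderwrack, and autumn alginate may be more tightly bound, or in short chains that escape calcium and precipitate with ethanol.

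Before writing, I'd test March, a midpoint and September. Hydrolyse both fractions and the powders, with a known alginate to correct for losses, and measure sugars by anion-exchange chromatography. Measure ash too. Mannuronic and guluronic acids indicate alginate, fucose fucoidan, and glucose laminarin (plus cellulose in the powders). Recalculate yields as fraction yield times alginate content. Also re-extract those powders with a 0.1 M HCl prewash followed by 2% sodium carbonate. If the gap in verified alginate closes, the original method explains it, whereas a persistent gap supports a real difference in content.

Until then, use the terms "CaCl₂-precipitated solids, alginate content undetermined" and "ethanol-precipitable fraction", avoid comparisons with purified alginate yields, and offer summer carbohydrate storage as one hypothesis.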